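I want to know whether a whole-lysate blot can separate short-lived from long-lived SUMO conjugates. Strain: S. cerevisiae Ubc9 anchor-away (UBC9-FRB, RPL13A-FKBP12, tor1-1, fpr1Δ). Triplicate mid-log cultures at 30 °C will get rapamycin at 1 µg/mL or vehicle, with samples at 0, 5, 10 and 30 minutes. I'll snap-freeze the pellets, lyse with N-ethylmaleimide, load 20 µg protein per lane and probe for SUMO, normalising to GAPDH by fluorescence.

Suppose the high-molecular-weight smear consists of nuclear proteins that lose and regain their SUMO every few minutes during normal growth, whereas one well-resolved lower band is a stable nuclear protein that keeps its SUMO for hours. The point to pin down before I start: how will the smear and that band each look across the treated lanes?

Anchoring Ubc9 in the cytoplasm should cut off nuclear conjugation while the SUMO proteases keep working, so I expect each nuclear conjugate to decay according to its own lifetime.

Could rapamycin lower conjugates through TOR instead? That would require substantial TOR inhibition, but tor1-1 confers rapamycin resistance, and fpr1Δ removes the free FKBP12 that normally mediates inhibition. I don't see that competing with the anchoring effect.

I also consider how quickly Ubc9 leaves. Depletion takes minutes and may be incomplete, which could delay the decline and leave some signal. To erase the contrast, though, nuclear conjugation would have to stay near normal for the whole 30 minutes, which is unlikely with a working, abundant ribosomal anchor.

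I therefore expect the smear to start fading by roughly 5 to 10 minutes and be much weaker at 30, while the lower band stays near its starting intensity relative to GAPDH. For illustration, a three-hour half-life would cost it only about 11%. It will stand out more as the smear clears, and both should stay steady with vehicle. The blot can separate these two classes, although the smear's decay reflects both Ubc9 removal and deconjugation, so it won't give an exact conjugate half-life.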